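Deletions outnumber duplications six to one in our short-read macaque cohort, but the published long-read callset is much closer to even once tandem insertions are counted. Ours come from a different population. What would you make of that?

I'd read it mostly as a difference in detection and labelling. Short reads find deletions much more readily than gains, and many tandem insertions in long-read callsets are repeat expansions that short-read callers miss or label as insertions. Population differences change which variants you find, but are unlikely to shift the ratio sixfold.

Start by making the counts comparable. Use the same reference, size range and callable regions, and count your own tandem insertions as duplications. The reference matters because collapsed repeats inflate apparent gains. Compare per-animal counts, since larger cohorts accumulate more rare variants.

Then split both callsets by size and tandem-repeat overlap. I'd expect the gap to be concentrated in repeats and events below a few hundred bases, with closer agreement for larger events in unique sequence. If it persists there, inspect your unfiltered calls. Depth filters are harder on heterozygous duplications, which raise coverage only 1.5-fold.

The cleanest test is to run your pipeline on Illumina reads from the published animals, if available. A ratio near six to one would show that method alone can explain it. Failing that, genotype the published variants in your cohort with Paragraph, bearing in mind that it also struggles in repeats, or sequence two or three of your animals with long reads.

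For now, report the ratio as a property of your callset, without inferring a biological deletion bias.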